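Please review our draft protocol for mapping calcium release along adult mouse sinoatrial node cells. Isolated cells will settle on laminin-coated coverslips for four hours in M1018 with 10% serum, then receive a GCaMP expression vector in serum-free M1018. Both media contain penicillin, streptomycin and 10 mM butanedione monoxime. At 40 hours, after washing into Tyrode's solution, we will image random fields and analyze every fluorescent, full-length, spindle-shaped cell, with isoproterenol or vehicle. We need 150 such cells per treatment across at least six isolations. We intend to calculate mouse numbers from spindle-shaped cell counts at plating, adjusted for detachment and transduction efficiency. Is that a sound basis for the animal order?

Your calculation works if a cell that is spindle-shaped at plating, stays attached and expresses GCaMP is still analyzable at 40 hours. Detachment and transduction are already covered. Forty hours is generally enough for expression with an adenoviral vector, and the acute effects of butanedione monoxime on calcium handling should largely reverse on washing into Tyrode's. Six isolations provide reasonable replication if each supplies both treatments.

The remaining step is that attached cells keep their shape. Adult myocytes remodel in culture, and slender sinoatrial cells can retract their ends and round up while remaining alive, attached and fluorescent. Such a cell counts as a success in both of your corrections but fails your full-length criterion. You could therefore have well-populated, bright coverslips with very few cells suitable for mapping release along their length.

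Laminin and serum withdrawal help, and butanedione monoxime is presumably there to prevent contraction-driven shortening. However, it is a weak, nonselective myosin inhibitor, and its usefulness in ventricular cultures does not establish that it preserves spontaneously active pacemaker cells. My recollection, which I cannot confirm here, is that cultured mouse sinoatrial cells keep their shape considerably better in blebbistatin, though not every lab finds this. The size of the loss in your medium is unknown, but it enters the order directly: if, for illustration, only a quarter stayed elongated, you would need four times as many mice to reach 300 cells.

As drafted, the calculation carries a substantial risk of leaving you short, so I would not order from it yet. First run two or three isolations through the full 40 hours, splitting each between your current medium and one with blebbistatin substituted, washed out before imaging because it is fluorescent and phototoxic under blue light. Then base the order on the number of fluorescent, full-length, spindle-shaped cells obtained per mouse in the better medium.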